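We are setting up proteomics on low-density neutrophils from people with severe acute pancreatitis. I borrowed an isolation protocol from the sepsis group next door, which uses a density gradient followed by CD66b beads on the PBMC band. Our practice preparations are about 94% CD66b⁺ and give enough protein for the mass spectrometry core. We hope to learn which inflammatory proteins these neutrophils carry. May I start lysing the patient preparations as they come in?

A bead fraction forms from whichever cells bind enough antibody to stay on the magnet. In sepsis, that can include CD66b-low CD14⁺CD15⁻ monocytic cells beside CD66b-high granulocytes, and both register as CD66b⁺. The evidence is limited and may not apply to pancreatitis, so check before lysing.

Reserve an aliquot of each input and product, stain for viability, CD66b and CD14, and quantify both populations among live singlets without gating monocytes away. If monocytic cells appear, deplete CD14⁺ cells before selection and verify the composition again. Otherwise, their proteins could enter your neutrophil list.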